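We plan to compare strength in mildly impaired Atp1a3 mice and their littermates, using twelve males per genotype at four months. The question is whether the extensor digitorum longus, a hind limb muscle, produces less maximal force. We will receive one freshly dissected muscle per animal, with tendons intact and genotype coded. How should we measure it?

A single strength score can mislead whenever something else can take over the load, since the score survives while the part of interest fails. On an inverted cage top, impaired mice can hang as long as controls, probably by resting motionless with hind paws hooked and tail coiled around a bar. With live animals, you would score their holds and make them travel along a thin rod.

That concealment needs another source of support, and your muscle arrives dissected. No tail, paw or neighbouring muscle can pull in its place.

Use the standard isometric preparation. Tie the tendons between a fixed hook and a force transducer in oxygenated physiological saline, find the optimal length, and apply supramaximal tetanic stimulation. Compare peak force between genotypes, both absolute and divided by cross-sectional area.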